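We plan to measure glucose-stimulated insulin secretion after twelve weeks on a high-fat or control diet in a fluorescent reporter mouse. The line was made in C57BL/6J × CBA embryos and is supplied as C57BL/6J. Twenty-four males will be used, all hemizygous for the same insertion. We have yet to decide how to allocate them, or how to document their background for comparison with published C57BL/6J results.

Review: Many readers will worry that the reporter affects secretion, but both diet groups carry the same insertion at the same dose. I am more interested in a line that began as a hybrid and now goes by one parent's name. Breeders select for the transgene, while other donor segments are lost or retained by chance. A familiar trait of the named strain may therefore be missing in some or all animals.

C57BL/6J has a deletion in Nnt, a mitochondrial redox gene linked to insulin secretion, and the CBA parent would have contributed an intact copy. If that copy persists, you would overstate how many mice are deficient. An uneven allocation could also make an inherited difference look dietary.

For your reporter this is only a suspicion. It does happen in K18-hACE2 mice, where Jackson-derived animals can carry intact Nnt even after further backcrossing, probably from their hybrid founders. Neither a reputable source nor a good pedigree establishes the genotype.

Please test all twenty-four males before starting the diets, using ear tissue and a PCR that recognises both alleles. If all are homozygous for the deletion, randomise as usual. If they differ, randomise within genotype and include it as a covariate. In the methods, list supplier, breeding history and Nnt status separately. An intact allele excludes pure C57BL/6J, while the deletion establishes only that the mouse matches that strain at this locus.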